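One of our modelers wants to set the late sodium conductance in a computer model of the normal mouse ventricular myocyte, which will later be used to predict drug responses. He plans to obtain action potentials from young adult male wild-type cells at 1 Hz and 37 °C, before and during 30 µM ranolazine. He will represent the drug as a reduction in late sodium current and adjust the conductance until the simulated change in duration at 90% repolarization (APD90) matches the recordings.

A quick fit would push the conductance toward zero, or distort other parameters, and pass that error into every later prediction. Ranolazine at 30 µM lengthens APD90 in these myocytes even as it suppresses late current, so he would be fitting a prolongation with a parameter meant to produce shortening. The scarcity of the potassium current IKr in mouse ventricle does not justify treating the drug as selective.

He should obtain the calibration data with 10 µM eleclazine, which shortens APD90 even in normal cells. The quantity to fit is the percentage change from each cell's baseline, corrected for the change in vehicle over the same period. Any later disease version of the model will need treated wild-type cells alongside, because responding to eleclazine does not warrant a larger conductance.

Basal late current is a possible explanation for the wild-type shortening, but another eleclazine target has not been excluded. He should therefore request recordings with an unrelated selective blocker as well, and fit the conductance to the shortening only once both compounds produce it.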